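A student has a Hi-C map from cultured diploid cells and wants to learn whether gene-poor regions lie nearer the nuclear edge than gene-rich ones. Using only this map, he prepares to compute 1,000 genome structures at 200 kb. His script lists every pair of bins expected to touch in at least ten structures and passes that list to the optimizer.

Question 1. What does his list miss?

It omits probabilities below 10/1,000 = 0.01, including abundant, individually rare interchromosomal contacts that collectively set radial positions.

Question 2. Would requiring eight structures fix this?

No, 0.008 still loses too many. He should add interchromosomal contacts progressively down to about 0.002, refitting at each step. Appearing in only two structures does not make a contact dispensable.

Question 3. How can he check the outcome?

He should compare it with unfitted imaging data, because the recommended value comes from simulations that ignored ligation noise.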